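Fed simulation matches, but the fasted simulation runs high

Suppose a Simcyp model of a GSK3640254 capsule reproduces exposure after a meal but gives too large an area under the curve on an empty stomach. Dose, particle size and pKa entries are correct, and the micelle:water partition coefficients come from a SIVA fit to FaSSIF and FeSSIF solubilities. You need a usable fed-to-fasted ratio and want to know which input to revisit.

Revisit the media behind the partition coefficients. The original FaSSIF and FeSSIF recipes contain taurocholate and phosphatidylcholine but no oleic acid or cholesterol. Adding oleic acid lowers this drug's solubility in fasted medium to roughly half. Coefficients from the standard recipes overpredict fasted exposure, probably because those media exaggerate how much drug the micelles carry. The model correctly says that food raises exposure, but it makes the increase too small.

Do not take the fed match as evidence that the coefficients are sound. Standard and supplemented media lead to much the same fed prediction.

Replace the coefficients as follows.

1. Prepare a fasted medium containing 3 mM total bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. Taurocholate will serve as the bile salt, since mixtures give the same solubility pattern.
2. Prepare a fed medium containing 15 mM total bile salt, 3.75 mM phosphatidylcholine, 6.5 mg/mL oleic acid and 0.72 mg/mL cholesterol.
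3. Incubate excess drug for 24 hours at 37 °C, with the fasted medium at pH 6.5 and the fed medium at about pH 5. Remove undissolved solid and measure the concentration.
4. Fit a single set of neutral and ionized coefficients to these two solubilities. Keep the old pair in its own fit. Pooling recipes and pH values makes one predicted fed solubility stand for widely different conditions.
5. Check the fasted solubility returned by the fit against the measured value. A high fed solubility near pH 5 may pull it upward, which could account for part of an overprediction.
6. Enter the new set for both prandial states and rerun the capsule.

Expect a better fasted prediction and little movement in the fed one. The repair is partial, as the model still fails to follow fed solubility across pH. Note that limit in the model record, and report the ratio from the supplemented-media run.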